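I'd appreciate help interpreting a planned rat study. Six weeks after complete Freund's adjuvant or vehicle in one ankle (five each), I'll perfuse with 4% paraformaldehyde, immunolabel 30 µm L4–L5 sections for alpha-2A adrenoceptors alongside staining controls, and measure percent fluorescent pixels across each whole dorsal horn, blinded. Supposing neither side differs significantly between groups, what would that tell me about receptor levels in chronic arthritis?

The natural reading would be that arthritis leaves dorsal horn alpha-2A labelling without any large change at six weeks.

Could measuring the whole horn hide a change confined to laminae I and II? That would require much of the positive signal to come from deeper tissue. Alpha-2A labelling is concentrated superficially, however, so with a threshold set against your staining controls, the deeper layers mostly add dark pixels. These lower both groups' percentages while largely preserving their ratio. As a rough illustration, if the superficial layers supply 80% of positive pixels, a 40% loss there still appears as a 32% loss overall. With consistent outlines, little is hidden.

The reading therefore holds, within the precision of five rats per group, which reliably detects only differences of roughly two between-animal standard deviations. Report no detectable change in immunoreactive area on either side, with confidence intervals showing how large a difference remains possible. That argues against major receptor gain or loss, while leaving modest changes and receptor function open.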